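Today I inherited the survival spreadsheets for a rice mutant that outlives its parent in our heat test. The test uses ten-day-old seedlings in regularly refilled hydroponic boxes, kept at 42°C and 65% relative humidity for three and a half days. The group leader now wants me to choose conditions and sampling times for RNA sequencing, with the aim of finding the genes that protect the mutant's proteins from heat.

A gene list produced straight from this protocol could mistake differences in thirst for protein protection. Shoots can dry out over days of heat even with their roots in solution. If the mutant holds water better, I would be sequencing hydrated leaves against dehydrated ones. I need to understand the survival advantage before ordering libraries.

1. I will quantify the air's pull on water. The vapor pressure deficit is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100) kPa, with T in °C. Our test gives 2.9 kPa, over twice the value at 28°C and equal humidity.

2. Most importantly, I will put both genotypes through 65% and nearly saturated air, with plenty of replenished solution. Saturation should rescue some plants although it suppresses cooling. After piloting three to four days to get intermediate survival, I will do three independent runs of about 50 seedlings per group, allowing ten days for recovery.

3. I will follow leaf relative water content, 100 × (fresh weight − dry weight)/(turgid weight − dry weight), soaking overnight for turgid weight. The genotypes may look alike for 24 hours, so sampling must continue to at least 36. Stomatal density and conductance go alongside.

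4. I will compare the mutant's lead at each humidity. Narrowing in saturated air points toward water retention, while a surviving lead justifies looking for other defenses.

5. I will record leaf and solution temperatures. Greater water loss and mortality in drier air, without hotter plants, would support dehydration as the cause. This needs checking because the humidity effect is documented in just one cultivar and its mutant.

If a lead remains, I will sequence both genotypes at both humidities, including unheated controls and samples within the first 30 minutes to catch faster heat shock protein induction. If it disappears, I will recommend studying water balance first.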